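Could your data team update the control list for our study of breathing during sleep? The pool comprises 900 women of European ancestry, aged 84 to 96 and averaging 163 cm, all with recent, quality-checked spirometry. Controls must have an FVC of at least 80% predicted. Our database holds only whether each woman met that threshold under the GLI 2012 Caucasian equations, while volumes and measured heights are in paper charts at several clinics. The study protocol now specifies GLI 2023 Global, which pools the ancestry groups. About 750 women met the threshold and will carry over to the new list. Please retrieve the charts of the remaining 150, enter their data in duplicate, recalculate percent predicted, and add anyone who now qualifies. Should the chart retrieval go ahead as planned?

Retrieving only the 150 charts works if the new equations predict an FVC no higher than the old ones for every woman. Her measured volume is unchanged, so a lower prediction can only raise her percentage, and everyone who passed still passes. The spirometry is recent and checked, and duplicate entry should catch copying errors, so that assumption is the main thing at stake.

Pooling ancestry groups does lower predicted volumes for people of European ancestry through most of adult life, typically by several percent. But the Global equations were fitted afresh, with their own age curves and height terms, so the difference is not a fixed discount. Your women are at the extreme of the age range, where reference data are sparse and come largely from people of European ancestry. Pooling has less reason to lower the prediction there, and the fitted curves can converge or cross. At 163 cm, these women are also fairly tall for their age, so a different height term could matter. I cannot give you the crossing point without calculating it, but I would not assume the usual direction.

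Suppose the old prediction for one woman is 2.30 L and the new one is 2.40 L. Her threshold rises from 1.84 to 1.92 L, and anyone like her who scored between 80% and about 83% now fails. If that held across the pool, the 150 charts would yield no new controls, while perhaps dozens of the 750 would remain on your list despite being ineligible. Your database could not identify them, because it records only pass or fail.

I would hold the retrieval while we calculate both predictions across your ages and plausible heights, which needs no charts and should take an afternoon. Anyone over 95 also needs an agreed rule, since the equations end there. Wherever the new prediction is lower, we will retrieve the previous failures, and wherever it may be higher, we will retrieve the women who passed.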